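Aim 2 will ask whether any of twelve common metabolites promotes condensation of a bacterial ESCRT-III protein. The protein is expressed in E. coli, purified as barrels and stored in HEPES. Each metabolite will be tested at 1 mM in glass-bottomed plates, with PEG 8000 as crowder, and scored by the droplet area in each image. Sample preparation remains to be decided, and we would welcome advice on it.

Reviewer's comment: Preparation will decide whether this aim works, because the screen seeks a change in subunit behaviour using material whose subunits are already committed to a structure. When pliable parts of a protein are packed into an oligomer, they probably cannot make the contacts needed for a liquid phase. Crowding then tends to gather the oligomers into solids.

With barrels, your baseline will be irregular aggregates. A metabolite that favours condensation of free subunits could go unnoticed, and the whole panel might be written off as inactive.

The proposal should state that the barrels will be disassembled before crowding. Establish the least urea that does so without unfolding the core, using light scattering alongside circular dichroism, and expect about 3 M. Premix the protein in 4 M urea, and supply 2 M in an equal volume of the solution carrying PEG, salt and metabolite, so that every well retains 3 M. Begin with final values of 32 µM protein, 100 mM NaCl and 10% PEG. Urea itself weakens condensation and may alter metabolite binding, so also budget for an assembly-defective mutant. Verify that it forms droplets without urea, and retest the panel on it.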